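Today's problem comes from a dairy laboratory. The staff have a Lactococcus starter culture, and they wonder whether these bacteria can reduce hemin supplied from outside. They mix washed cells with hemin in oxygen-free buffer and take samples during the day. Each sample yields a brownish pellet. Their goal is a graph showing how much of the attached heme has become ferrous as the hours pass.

A rushed graph could show reduction that the analyst caused. In yeast, pouring standard 40% pyridine reagent onto cells makes the ferrous band at 557 nm keep growing. We suspect that it opens membranes and lets internal reductants reach the heme. With 10% or 20%, the band stays fairly level, even in sodium hydroxide.

So think of the job as washing a surface. Under anaerobic conditions, give the pellet one to two minutes in 10% pyridine with 0.2 M NaOH. Centrifuge, take off the liquid, and bring that liquid alone to 20% pyridine. Measure it sealed, add dithionite, and measure again. The first peak height over the second is your reduced fraction.

Will this carry over to bacteria? We cannot assume so, because the support is slim even for yeast. Extract matching pellets at 10%, 20% and 40%, and scan each several times over a quarter of an hour. Upward drift suggests leakage, and downward drift suggests air. Take the lowest concentration that holds steady and recovers enough heme, judged after dithionite. Even then, very fast reduction during the wash could escape your notice.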